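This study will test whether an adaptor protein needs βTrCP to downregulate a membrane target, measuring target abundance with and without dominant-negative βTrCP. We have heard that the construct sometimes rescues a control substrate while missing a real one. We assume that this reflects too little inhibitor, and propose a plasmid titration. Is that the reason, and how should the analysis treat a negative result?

No failed rescue will count as excluding βTrCP, whatever the plasmid dose. With Vpu, the construct can restore CD4 while leaving another βTrCP-dependent effect intact, although other adaptors may be less prone to this.

Partial inhibition is only one candidate explanation. Side effects of the construct could skew the readout, or targets might escape the proteasome yet still reach lysosomes. A titration therefore cannot be relied on to decide the matter.

We will separately apply MLN4924 (1 μM, 24 hours) and dominant-negative Cullin1 (100 ng per 35 mm dish), with and without adaptor, including vehicle, empty vector and a known substrate. If both rescue only the known substrate, SCF ligases will receive lower priority.

Otherwise, we will disrupt both βTrCP paralogs, sequence all alleles and reintroduce each paralog alone, since their contributions can differ. Any ligase-binding adaptor mutant will count only as supporting evidence, because such mutations can disturb other interactions.

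We will report βTrCP as required if downregulation is largely lost in the double knockout and recovered on add-back.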